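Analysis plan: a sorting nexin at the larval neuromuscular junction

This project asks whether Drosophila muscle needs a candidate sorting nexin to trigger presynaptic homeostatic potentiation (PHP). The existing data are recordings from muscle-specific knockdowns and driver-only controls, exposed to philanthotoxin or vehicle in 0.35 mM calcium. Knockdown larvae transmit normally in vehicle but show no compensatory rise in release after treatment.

The primary analysis will use new recordings at 1.5 mM calcium, because PHP that is absent in low calcium can be intact at physiological concentrations. Neither muscle specificity nor normal vehicle responses excludes this possibility.

All four groups will be recorded by two-electrode voltage clamp with magnesium fixed. Each muscle's quantal content will equal its mean evoked amplitude divided by its mean miniature amplitude. Within a genotype and concentration, compensation will count as full when quantal content rises by the same factor that miniatures fall. Baseline release will also be reassessed.

To distinguish induction from expression, additional preparations will receive toxin at 0.3 mM and be recorded immediately after transfer to 1.5 mM. If low and high calcium disagree, we will add 0.5, 0.7 and 1.0 mM.

Recovery at 1.5 mM, together with full compensation after transfer, will be reported as calcium-sensitive expression. Failure everywhere, alongside compensating controls, will be reported as a requirement over the tested range, without assigning a stage.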